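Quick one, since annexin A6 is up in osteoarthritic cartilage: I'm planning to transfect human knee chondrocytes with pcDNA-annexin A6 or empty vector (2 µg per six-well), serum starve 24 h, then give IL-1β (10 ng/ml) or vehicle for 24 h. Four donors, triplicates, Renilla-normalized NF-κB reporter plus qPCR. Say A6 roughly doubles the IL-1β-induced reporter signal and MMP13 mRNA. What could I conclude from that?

You could conclude that raising annexin A6 is enough to amplify the response of human chondrocytes to IL-1β, increasing both NF-κB activity and MMP13 expression. That makes it a plausible contributor to cartilage breakdown in osteoarthritis.

The empty vector controls for transfection, Renilla corrects for reporter delivery, and endogenous MMP13 shows that the effect extends beyond an artificial promoter. Average the triplicates and analyse the four donors as paired observations, ideally on a log scale. Your vehicle wells will tell you whether A6 also raises baseline activity or mainly increases the response to the cytokine.

I did wonder about dose, since pcDNA can drive expression in individual cells well above that in diseased tissue. That would matter if you claimed that patients' A6 levels produce this same doubling, but your experiment asks whether more A6 can strengthen the response, and that conclusion holds even at high expression. You are also moving the protein in the direction it moves in disease. The blot you would run to confirm expression will let you report the average increase.

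I'd go ahead as planned and write it up as “annexin A6 overexpression enhances IL-1β-induced NF-κB activity and MMP13 expression in human articular chondrocytes.” If you later want to show that endogenous A6 contributes in disease, knockdown in osteoarthritic chondrocytes is the natural next experiment.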